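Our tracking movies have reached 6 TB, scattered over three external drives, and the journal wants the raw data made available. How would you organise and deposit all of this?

I would deposit the movies in EMBL-EBI's BioImage Archive, which is free, handles terabyte datasets and gives you an accession number. Put the analysis code and trajectory tables on Zenodo and link the two records. Email the archive now with the size and file count, and ask the editor whether they need every recording or only those behind the results, including any you analysed and excluded.

First copy all three drives to one institutional server with backup, and keep the originals untouched. Use rclone or rsync, and generate checksums to verify the copies and reveal duplicates. Then organise by experiment, strain or condition, and replicate, with names such as 20240312_WT_serine_rep1_mov03. Script the renaming and save the old paths, since your analysis probably depends on them.

The most useful thing you can make is a spreadsheet with one row per movie, giving its path, date, strain, condition, biological replicate, frame rate, pixel size, objective, temperature and figure panel. This can become the archive's file list. Add a README covering acquisition, tracking settings and exclusions, using the REMBI metadata guidelines as a checklist.

Keep the native files if Bio-Formats opens them, and otherwise convert to OME-TIFF with lossless compression. Avoid lossy MP4 except for previews, because it alters the pixels your tracker uses. Combine folders of single frames into stacks, which transfer much faster, and check that timestamps survive.

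Upload from the server by Globus or Aspera. At 100 Mbit/s, 6 TB takes nearly six days, so send one experiment first, and have a colleague reproduce a plot from it. You can keep the record private until publication and arrange reviewer access.

Your institutional repository is a good alternative if it offers a DOI and enough space. If the deadline is close, ask whether the editor will accept tracks, code and representative movies for review while the full upload finishes.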